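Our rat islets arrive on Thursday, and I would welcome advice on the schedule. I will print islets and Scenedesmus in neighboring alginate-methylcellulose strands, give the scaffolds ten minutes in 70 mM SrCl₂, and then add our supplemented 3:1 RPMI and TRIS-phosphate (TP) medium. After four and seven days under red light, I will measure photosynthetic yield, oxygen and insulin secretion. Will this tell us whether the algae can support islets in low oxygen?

It needs one addition: a five-minute TP bath between the strontium and the co-culture medium. On your current schedule, Thursday's scaffolds will look fine, but the algae won't grow, and by Monday their photosynthetic yield will be undetectable. You would be measuring insulin beside algae that had stopped working.

Beforehand, make TP using 0.75 g/L sodium nitrate as the replacement for ammonium chloride. Bench experience is that ammonium chloride harms mammalian cells, while islets tolerate this bath. Experience also shows that touching islets harms the algae, so leave space between the strands.

Expect a gradual start. Even cultured alone, soaked algae can need four to seven days to regain normal yield, and they restore oxygen more slowly after darkness. Carry on to day seven if Monday's yield is modest.

On Thursday, draw off the strontium at ten minutes and submerge the scaffolds in TP right away. Resist shortening this for the islets' sake, since a 30-second dip sacrifices about four-fifths of normal yield. Let the whole five minutes run, then switch to your blend.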